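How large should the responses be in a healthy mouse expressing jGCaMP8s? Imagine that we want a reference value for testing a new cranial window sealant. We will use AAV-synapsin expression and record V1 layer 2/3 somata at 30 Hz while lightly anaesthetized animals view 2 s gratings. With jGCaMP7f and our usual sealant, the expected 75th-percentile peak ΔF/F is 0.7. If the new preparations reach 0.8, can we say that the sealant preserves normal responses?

A stimulus evokes a spike train, the indicator converts it into fluorescence, and the microscope samples that fluorescence. A cell's measured peak is therefore p = max over k of Hᵢ[s](k/f), where Hᵢ converts spike train s into ΔF/F for indicator i, k numbers the frames, and f is the frame rate.

A single-spike amplitude describes Hᵢ for just one input, so it cannot fix p for a train. In this preparation, jGCaMP8f, 8m and 8s all exceed 7f for single spikes, yet their grating peaks are respectively smaller, similar and larger. Expect about double with 8s.

To isolate the sealant's effect, we must therefore hold indicator, stimulus and frame rate fixed. Record 8s controls with the usual sealant, keeping baseline, neuropil correction and cell inclusion identical. Take p at each cell's preferred grating, and let Q be its 75th percentile across all cells. The relevant comparison is R = Q(new sealant)/Q(8s controls).

Expect controls near 1.4, making R about 0.6. With that result, keep the usual sealant, even though 0.8 exceeds the old reference.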